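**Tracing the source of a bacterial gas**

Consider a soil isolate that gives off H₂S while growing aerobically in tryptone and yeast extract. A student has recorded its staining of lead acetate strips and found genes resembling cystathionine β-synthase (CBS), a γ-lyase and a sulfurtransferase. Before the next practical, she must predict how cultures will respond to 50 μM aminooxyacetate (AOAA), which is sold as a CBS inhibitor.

The tempting prediction is less gas if CBS is present and no change if it is absent. Both answers neglect consumption:

Net H₂S = production − consumption.

Many bacterial proteins resembling CBS are actually CysK or CysM, cysteine synthases that incorporate sulfide into cysteine. Their cofactor, pyridoxal phosphate, makes them vulnerable to AOAA.

The student should sort her candidates into producers and consumers by annotated reaction, then mark the susceptible enzymes in each group. If her CBS candidate is a cysteine synthase and another enzyme continues making sulfide, she should predict darker strips. Cysteine synthesis can remain a substantial sink in rich broth, and 50 μM can be enough to reveal it.

To test this, she exposes 2% lead acetate strips over treated and untreated cultures for about 20 hours, avoids saturation and corrects for cell density. Methylene blue measures the size of the change.

The effect is known from *Shewanella oneidensis*, and its target remains inferred. A matching rise after cysK deletion, reversed by complementation, would support the same explanation in her isolate.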